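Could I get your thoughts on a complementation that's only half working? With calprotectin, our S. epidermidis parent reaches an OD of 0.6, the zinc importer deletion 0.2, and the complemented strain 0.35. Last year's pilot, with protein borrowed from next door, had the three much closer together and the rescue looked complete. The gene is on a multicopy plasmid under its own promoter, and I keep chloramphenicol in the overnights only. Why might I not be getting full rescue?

Your current calprotectin is probably more potent, exposing a partial rescue that the milder pilot hid. I would check these causes in order:

1. The plasmid is being lost without selection. Plate endpoint cultures with and without chloramphenicol (10 µg/mL). If resistant counts are lower, maintain selection, with empty vector in both comparison strains.
2. The plasmid or importer overexpression is costly. Compare the parent carrying empty vector or your construct, with and without calprotectin. If either slows growth, lower the copy number.
3. The deletion is polar. Check downstream transcripts by RT-qPCR and supply the whole operon if they are reduced.

Include a twofold calprotectin series, keeping calcium constant, and wash the inocula. If rescue stays partial, restore the gene chromosomally, then sequence for secondary mutations if that also fails.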